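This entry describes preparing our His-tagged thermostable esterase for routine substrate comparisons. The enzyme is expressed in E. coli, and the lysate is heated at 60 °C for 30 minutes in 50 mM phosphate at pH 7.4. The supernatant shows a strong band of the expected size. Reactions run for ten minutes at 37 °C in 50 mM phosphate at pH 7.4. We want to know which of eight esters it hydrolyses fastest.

A hasty verdict would reject this preparation because it was heated, and spend resin and time replacing it. The concern applies when enzyme enriched at neutral pH is moved into acid, where it may largely precipitate, and even that rests on one reductase. Unheated affinity purification is the remedy in that case. Here preparation and assay share the same buffer at pH 7.4, so carry on with heat enrichment.

1. Cool the heated lysate, centrifuge it and keep the supernatant, because aggregated host proteins collect in the pellet.
2. Hold a small aliquot at assay concentration and 37 °C for ten minutes in reaction buffer. Spin it, examine both fractions by SDS-PAGE and test a known ester. This routine pilot confirms soluble, active enzyme.
3. Assay all eight esters with equal amounts of one batch, so that initial rates are comparable.
4. Include buffer blanks and heated empty-vector lysate, because spontaneous hydrolysis and surviving host enzymes can add signal.
5. Subtract the background and rank the esters by rate.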